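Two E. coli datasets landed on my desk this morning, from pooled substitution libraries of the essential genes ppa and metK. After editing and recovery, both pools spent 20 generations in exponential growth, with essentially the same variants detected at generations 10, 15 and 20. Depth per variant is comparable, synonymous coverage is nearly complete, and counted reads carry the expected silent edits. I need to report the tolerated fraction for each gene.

I will count the substitutions with at least about ten reads at generation 20 and divide by the number designed for each gene. Presence overstates tolerance when libraries are sampled soon after recovery, while defective variants are still disappearing at different rates for different genes. Here the detected sets have held steady since generation 10, so that loss has already run its course in both pools. More passaging would add little. I can use the final counts as they stand and compare the two fractions directly.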